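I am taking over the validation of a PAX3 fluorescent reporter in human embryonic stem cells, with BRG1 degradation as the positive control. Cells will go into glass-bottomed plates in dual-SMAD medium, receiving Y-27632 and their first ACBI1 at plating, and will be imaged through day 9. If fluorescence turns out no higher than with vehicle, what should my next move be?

This control assumes that a protein stops mattering the moment I start destroying it, since the cells get their instruction to differentiate at that same moment. But an early decision can be settled during the interval between adding a drug and losing a function. Remaining protein might cover that interval, or the chromatin it maintained might persist. I can't say which.

With ACBI1 first given at induction, PAX3 itself stays at control levels. A faithful reporter would show no rise, and I could discard a good clone for telling the truth.

Rather than recloning, I will move the first dose to day −1, giving 0.5 µM in pluripotency medium and renewing it daily through day 9. That head start is what brings up the dorsal markers. Sister wells on day 0 should show BRG1 absent, with OCT4 and NANOG preserved. On days 6 and 9, qPCR for PAX3 and MSX1 will tell me whether there is a rise for the reporter to detect.

I will keep the day 0 start to test onset, and test duration separately by washing pretreated wells out on days 0 to 3. Exposure from day −1 to day 1 should suffice for these transcripts, but I will confirm that in this line.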